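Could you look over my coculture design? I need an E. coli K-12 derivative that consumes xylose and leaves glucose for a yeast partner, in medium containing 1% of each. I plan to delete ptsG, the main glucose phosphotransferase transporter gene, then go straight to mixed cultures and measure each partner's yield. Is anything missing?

Check that the mutant actually leaves glucose alone. In E. coli PBIO729, growth on 1% sorbose survives deletion of the transporter genes sorAM, I suspect through other phosphotransferase systems. Deleting the reductase gene sorE stops it, but makes sorbose inhibitory.

Give parent and mutant about 72 hours in minimal medium with glucose, xylose or no carbon. If glucose use persists, try an enzyme block. Glucose metabolism branches early, so I would try pgi and zwf together. Retest, complement, and compare xylose growth with and without glucose to detect inhibition. Start the coculture once your strain demonstrably spares glucose.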